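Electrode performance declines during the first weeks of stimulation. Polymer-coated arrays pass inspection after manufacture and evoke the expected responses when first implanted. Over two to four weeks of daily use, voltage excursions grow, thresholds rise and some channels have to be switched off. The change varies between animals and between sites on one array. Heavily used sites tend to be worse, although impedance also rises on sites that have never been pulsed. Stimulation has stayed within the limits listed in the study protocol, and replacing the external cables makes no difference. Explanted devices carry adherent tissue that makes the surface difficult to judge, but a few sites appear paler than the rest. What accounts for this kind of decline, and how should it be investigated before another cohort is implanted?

Most likely, tissue encapsulation raises impedance everywhere, while pulsing damages the coating on busy sites. Limits established in saline can overestimate what is safe in vivo.

1. Review impedance spectra and voltage transients against delivered charge. Rising access resistance suggests tissue, calling for gentler implantation. Growing polarisation suggests fouling or coating loss, calling for lower charge density.
2. Enzymatically clean explants alongside an unused control, keeping some for histology. Electrical recovery implicates tissue or fouling. Examine pale sites by SEM and Raman to distinguish delamination, which needs better adhesion, from overoxidation, which needs tighter anodic limits.
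3. Soak sterilised arrays at 37 °C for four weeks, pulsed and unpulsed. Unpulsed decline implicates manufacture or sterilisation. If the coating is PEDOT/PVA, check that the protocol's limits came from sterilised, rehydrated arrays, since drying and ethylene oxide processing can lower the injection limit.

Implant again once the fix passes a small pilot, with limits set from weekly in vivo transients.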